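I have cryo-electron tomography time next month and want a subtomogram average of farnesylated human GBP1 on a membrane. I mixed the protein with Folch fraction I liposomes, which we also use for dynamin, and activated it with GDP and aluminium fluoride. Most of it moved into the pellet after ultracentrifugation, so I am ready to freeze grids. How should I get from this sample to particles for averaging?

Change the lipids before you freeze anything. On Folch, activated GBP1 mostly buries its farnesyl groups inside free polymers and leaves the vesicles largely bare. Those polymers sediment by themselves, so your pellet is no evidence of a coat.

1. Make liposomes from brain polar lipid extract, extruded to 100 nm. If you must keep Folch, add 25% cholesterol and use polar extract as a positive control. Raising the charge with 10% phosphatidylserine or PI(4,5)P2 does not rescue binding.

2. Combine 10 µM protein with 0.5 mg/ml liposomes in magnesium-containing buffer. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and leave for 10–15 minutes at room temperature. Avoid GTP, which gives only transient assembly.

3. Test binding by FRET, with Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the membrane. Excite at 495 nm, subtract directly excited rhodamine emission, and calculate I590/(I590 + I520) before and after activation. Look for a clear rise.

4. Titrate protein to the FRET plateau for each lipid mixture. Expect to need roughly 10 µM on polar extract.

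5. Dilute tenfold and negatively stain, alongside a reaction without liposomes. Inspect both vesicle edges and the spaces between them. A coat is a fringe about 28 nm thick. Free polymers are discs about 59 nm wide or short stacks with layers about 8 nm apart, although stain can shift these sizes.

6. Freeze the condition in which FRET and images agree. Pick particles along visible bilayers, excluding discs and stacks, which can pass for small coated vesicles and tubules.

The evidence for this lipid preference is limited, and laboratories' results are mixed. Carry your present Folch batch through steps 2–5 as well to see whether it holds for you.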